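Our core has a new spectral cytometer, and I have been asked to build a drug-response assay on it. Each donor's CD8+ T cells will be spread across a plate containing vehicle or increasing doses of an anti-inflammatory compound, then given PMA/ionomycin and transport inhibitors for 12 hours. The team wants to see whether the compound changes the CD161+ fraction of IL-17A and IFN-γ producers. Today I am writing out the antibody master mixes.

Anti-CD161 should go in the intracellular mix with the cytokine antibodies. PMA/ionomycin depletes CD161 from the surface, probably through internalization, and spectral detection cannot reveal protein the antibody never reached. Vehicle wells will not necessarily cancel the undercount, since the compound could alter the surface loss too.

I will choose DX12, which works after Foxp3 buffer fixation. Once viability, CD3 and CD8 are stained, I will fix, permeabilize and block Fc receptors. The intracellular mix goes on in permeabilization buffer for 30 minutes at 4°C, with two washes in the same buffer afterward. For each well and cytokine, my readout is CD161+ producers over total producers, gated on permeabilized fluorescence-minus-one controls and described as surface plus intracellular expression.

How much signal returns is not well established. My pilot plate will therefore carry both staining orders for a few donors, to see whether the ratio of stimulated to unstimulated CD161+ frequency moves toward one. Even then, some signal could be newly made protein held back by the inhibitors.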